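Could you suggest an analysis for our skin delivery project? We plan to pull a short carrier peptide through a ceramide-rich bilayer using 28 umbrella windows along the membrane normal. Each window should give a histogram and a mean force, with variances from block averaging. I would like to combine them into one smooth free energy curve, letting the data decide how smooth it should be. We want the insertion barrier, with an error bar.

Use a Gaussian process, and estimate its noise along with its kernel. Plugging in your block variances is tempting, but for nonaarginine at a bilayer, learning the kernel with noise fixed from simulation statistics collapses the length scale and gives roughly six times the profile error. The likely reason is that those variances leave out model mismatch, although underestimated or correlated sampling error could also do it. Inferring the noise repairs that fit either way.

1. Stack the histogram free energies and mean forces, expressed as gradients, into y. Build their joint covariance K from k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives.
2. Form C = K + blockdiag(σf²I, σd²I), adding 10⁻⁸ to the diagonal. One unknown, σf, covers the histograms, and another, σd, covers the forces.
3. Try broad normal priors on the logarithms of ℓ, w, σf and σd, scaled to your spacing, energies and forces. Leave room for noise well above the block estimates.
4. Remove the window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces.
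5. Add the log priors to the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
6. Explore this target with the No-U-Turn sampler, using four dispersed chains, 500 warmup steps and 1,000 draws. Require R̂ below 1.01, effective sample sizes above 200 and no persistent divergences.
7. Average the profiles over draws. For their covariance, add the mean conditional covariance to the covariance of the conditional means.
8. Look for several modes in ℓ or values far below your window spacing, and confirm that dropping data widens the uncertainty.

Your peptide and lipids differ from the known case, so block variances might be usable. Before trusting them, fit both ways with nothing else changed, and check that the fits agree with each other and a well-sampled weighted histogram profile, without collapse. Plan on reporting the barrier from the inferred-noise fit, noting that its error bar is still likely to be somewhat narrow.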